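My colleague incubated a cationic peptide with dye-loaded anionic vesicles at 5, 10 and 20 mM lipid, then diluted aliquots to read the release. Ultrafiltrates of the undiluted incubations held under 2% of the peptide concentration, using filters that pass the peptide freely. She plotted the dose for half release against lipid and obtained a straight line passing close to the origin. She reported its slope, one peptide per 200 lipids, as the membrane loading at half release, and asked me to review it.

Her reading is sound. Binding inferred from leakage becomes doubtful when an appreciable share of the peptide remains in solution. The split between free and bound then depends on an apparent partition coefficient, which can exceed the tryptophan-derived one severalfold despite a good fit. That is a real concern at tens or hundreds of micromolar lipid.

Her incubations were at millimolar lipid, and the filtrates show that almost nothing remained free. In P = x(L + W/K), P is total peptide, x is bound peptide per lipid, L is lipid, W is water concentration and K is the partition coefficient. The free term, xW/K, is negligible here, so x is essentially P/L. The incubation concentrations are the relevant ones, since those are the conditions under which the peptide acted.

She should report x ≈ 0.005 at half release, along with the lipid range, buffer, temperature and incubation time. At 10 mM lipid, that corresponds to about 50 µM peptide. An intercept so near zero will not define K reliably, but her conclusion does not require it. No further binding measurement is needed.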